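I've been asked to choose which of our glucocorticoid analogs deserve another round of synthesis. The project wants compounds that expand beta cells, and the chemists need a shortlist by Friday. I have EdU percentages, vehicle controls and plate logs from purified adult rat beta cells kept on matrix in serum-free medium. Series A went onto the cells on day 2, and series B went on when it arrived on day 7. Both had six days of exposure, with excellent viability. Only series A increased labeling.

If I rank these numbers, I could end work on series B because of its delivery date. Such cultures can lose their proliferative response to glucocorticoids by day 6, and good viability doesn't tell me otherwise. Equal exposure doesn't make the comparison fair when the cells were different ages at first dose.

For Friday I'll write, "Series A increases labeling. Series B is unresolved because dosing began on day 7." More wells on that schedule would settle nothing.

To get a defensible shortlist, I'll request fresh cells and start both series on day 1, alongside vehicle and 1 µM methylprednisolone. A matching set from the same preparations will start on day 7. Each gets six days of treatment, renewal after three days and 10 µM EdU for the last 72 hours. The evidence for the window is thin, but if B works only when started early, I've confirmed the explanation here.

Since the goal is expansion, I'll keep treating parallel early wells through day 15 and rank compounds on live counts relative to vehicle and baseline.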